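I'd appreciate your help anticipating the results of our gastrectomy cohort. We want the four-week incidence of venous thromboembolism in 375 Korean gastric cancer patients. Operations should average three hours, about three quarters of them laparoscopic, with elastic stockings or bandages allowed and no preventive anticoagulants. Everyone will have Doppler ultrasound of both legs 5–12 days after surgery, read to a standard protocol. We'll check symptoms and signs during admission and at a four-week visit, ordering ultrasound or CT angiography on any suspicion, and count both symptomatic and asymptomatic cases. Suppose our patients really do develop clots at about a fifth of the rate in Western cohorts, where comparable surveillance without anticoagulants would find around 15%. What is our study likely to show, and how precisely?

You are likely to find an incidence of about 3%, or roughly 11 cases among 375 patients, with a 95% confidence interval of approximately 1.5% to 5.2%. That would be clearly below the Western figure of 15%.

A fifth of 15% is 3%, and the standard error at your sample size is about 0.9 percentage points. Chance could reasonably give you anywhere from 5 to 18 cases, or an observed incidence of about 1.3% to 4.8%. The Western rate would produce around 56. Even with 18 cases, your upper confidence limit would be only about 7.5%. Most events will probably be asymptomatic calf vein thromboses found on the scheduled scan, with few symptomatic thromboses or pulmonary emboli, and possibly none.

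Could clots that become apparent after four weeks make the figure misleadingly low? Risk does persist beyond a month after cancer surgery, but most postoperative clots begin in the first week or two, and scanning everyone on days 5–12 picks up many before they would cause symptoms. Later presentations would probably amount to a few patients at most in a cohort at this risk, whereas closing the gap would take about 45 more. They also fall outside the four-week incidence you set out to measure, and Western cohorts under comparable surveillance would omit them too. The window therefore does not change the conclusion.

Your precision is set by the small number of events. You will know the incidence to within about two percentage points, which corresponds to roughly a tenth to a third of the Western benchmark. That is enough to show that four-week venous thromboembolism is substantially less common in your patients, even without preventive anticoagulants.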